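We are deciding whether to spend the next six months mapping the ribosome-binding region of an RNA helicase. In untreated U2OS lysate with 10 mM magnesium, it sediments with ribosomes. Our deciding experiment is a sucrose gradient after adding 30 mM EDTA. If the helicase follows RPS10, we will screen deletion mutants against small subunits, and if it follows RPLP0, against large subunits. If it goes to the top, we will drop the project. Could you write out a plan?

Base the decision on 18S and 28S rRNA. Under your conditions, RPS10 appears to leave the small subunit more or less entirely, so following RPS10 and going to the top are likely to be the same outcome. Some RPLP0 comes away from the large subunit as well. Both losses reflect the loosening of rRNA when magnesium is removed.

1. Divide one lysate, add EDTA to one half and run the halves in parallel. Reserve input from each.
2. Save every fraction, especially the loading zone, where released proteins remain. Prepare RNA and protein from each one.
3. Assign the subunits from absorbance and rRNA within each gradient. This step matters most. Treated subunits are less compact and travel a shorter distance, so you cannot borrow fraction numbers from the control.
4. Blot the full series and input for the helicase, RPS10 and RPLP0. Use another small-subunit protein as a marker only once you have seen it coincide with 18S in this buffer.
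5. Divide each band's signal by the proportion of that fraction loaded. For each protein, calculate release as the corrected signal in light fractions lacking the relevant rRNA divided by the corrected signal in all fractions.
6. Verify that EDTA eliminated the polysomes and 80S peak while leaving rRNA intact. Full-length bands at the top then argue for release over degradation.

If the helicase tracks one rRNA, begin your mutant screen with that subunit. If it moves to the top, keep the project open, because your proposed rule would reject RPS10 itself as a ribosome binder. Test binding to subunits in magnesium-containing buffer before deciding.

The expectation for RPS10 rests on limited, qualitative evidence, and it does not tell us which other small-subunit proteins stay attached or whether released RPS10 has partners. Steps 3 to 5 will show how well your own markers are retained.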